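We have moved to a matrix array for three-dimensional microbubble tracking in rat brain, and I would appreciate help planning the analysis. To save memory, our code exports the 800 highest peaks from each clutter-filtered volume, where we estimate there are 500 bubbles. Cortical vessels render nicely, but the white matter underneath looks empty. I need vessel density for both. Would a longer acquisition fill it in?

Test the export rule first. In volumes, as in planes, strong bubbles and residual clutter can consume the whole allowance and wipe out a dim layer, even with 800 places for 500 bubbles. Reprocess one recording identically but export every peak, using smaller export batches if necessary. If continuous white matter vessels rise above a vessel-free background, the gap was computational. Do not quantify that rendering, because it also admits noise peaks. For density, correct motion, remove clutter and subtract a representative avascular region's intensity standard deviation, then localize without truncating the list.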